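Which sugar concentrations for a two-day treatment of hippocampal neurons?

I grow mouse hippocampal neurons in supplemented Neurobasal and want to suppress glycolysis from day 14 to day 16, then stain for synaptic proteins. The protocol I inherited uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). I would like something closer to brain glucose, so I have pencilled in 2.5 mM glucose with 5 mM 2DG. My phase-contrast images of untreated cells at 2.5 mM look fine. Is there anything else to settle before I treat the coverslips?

Best answer: Start from 10/20 mM instead, and use 2.5/5 mM only if it passes a survival test. At one glucose to two 2DG, death over 48 hours tends to rise as both concentrations fall, even though there is less inhibitor. Your healthy untreated cells cannot settle this, because glucose that suffices alone can become inadequate with 2DG present.

One untested explanation is that neurons need a minimum residual glucose flux. Simple competition gives v = Vmax × G / (Km + G + Km × D/Ki), where G and D are glucose and 2DG, and Km and Ki are their half-saturation constants. The ratio fixes flux only when the lone Km is negligible, and transporter Km values are millimolar. A small glucose supply also runs out sooner.

1. Test glucose alone for 48 hours at 10, 5 and 2.5 mM.
2. Alongside, test glucose/2DG at 10/20, 5/10 and 2.5/5 mM. This is the step that matters most. Give each mixture a control with the same glucose and mannitol replacing 2DG.
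3. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each mixture with its own control across independent preparations.
4. Choose a mixture without excess death and follow it beyond your exposure, say to 72 hours. At 10/20 mM, survival can match controls. If cells die, try more glucose rather than diluting both sugars.
5. Confirm inhibition in that exact mixture, for example by a lower NADH/NAD+ ratio after about two hours. An effective treatment need not kill cells.

The evidence for this trend is thin, so trust its direction more than any cutoff, and allow that very low glucose may do some harm by itself. Repeat the titration if you change cell density, medium volume, glial content or alternative fuels.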